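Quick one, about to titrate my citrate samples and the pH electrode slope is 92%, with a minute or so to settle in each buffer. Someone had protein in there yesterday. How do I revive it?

Protein has probably coated the bulb and junction. Soak both in 1% pepsin in 0.1 M HCl for 30 to 60 minutes. Without pepsin, use warm water and mild detergent, then 0.1 M HCl for 15 minutes. Don't wipe the glass.

Rinse, replace the electrolyte if refillable, and soak for an hour in storage solution or 3 M KCl. Recalibrate in fresh pH 7 and 4 buffers with the fill hole open, aiming for 95 to 102% and settling within 30 seconds. If it stays sluggish, soak it overnight in storage solution and borrow another.

If you can't wait, 92% is usually adequate for finding an inflection endpoint, provided you let each reading settle. For pKa values or a fixed pH endpoint, clean it first.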